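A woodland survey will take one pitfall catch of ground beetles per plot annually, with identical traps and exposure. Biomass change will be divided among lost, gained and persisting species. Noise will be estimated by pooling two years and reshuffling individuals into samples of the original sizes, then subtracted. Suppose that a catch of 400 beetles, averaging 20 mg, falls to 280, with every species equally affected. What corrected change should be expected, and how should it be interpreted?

Model answer: The correction holds fixed a quantity that is itself changing. Whenever a simulation of chance inherits part of a real effect, subtracting the simulation removes that part too.

The inherited quantity is the number of beetles. Observed biomass drops from 8.0 g to 5.6 g. Shuffled samples still contain 400 and 280 beetles averaging 20 mg, so they also drop by 2.4 g on average. The expected corrected change is zero, and a 30% decline would be read as stability. Any real species turnover would leak into the baseline as well.

Noise should instead be estimated within each catch, where no time has passed. For N beetles, draw k from a Poisson distribution with mean N/2, redrawing if either half would be empty. Assign k random individuals to A, without replacement, and the rest to B. Partition A against B and B against A to obtain the lag-zero controls. Compare years using those same halves, A with A and B with B, and regress each component on lag, controls included. The expected decline is now 1.2 g per half-sample, against zero net change in the controls. Clumped beetles could make halves understate noise, so compare them with some duplicate trap sets.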